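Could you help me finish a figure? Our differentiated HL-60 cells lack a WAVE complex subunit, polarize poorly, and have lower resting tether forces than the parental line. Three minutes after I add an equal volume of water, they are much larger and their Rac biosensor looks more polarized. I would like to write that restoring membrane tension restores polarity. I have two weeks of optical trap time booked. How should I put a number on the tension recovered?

Plan for the possibility that none was recovered. Even doubled volume requires only about 60% more surface, and neutrophils keep roughly 100% extra in folds that seem to open at nearly constant tension. A low starting force is no reason to expect a larger response, and improved polarity does not show that tension rose.

Spend the first week measuring each cell's tether force before dilution and three minutes afterward, in both lines, with isotonic shams. Decide beforehand what would matter. Since apparent tension scales with force squared at fixed bending rigidity, excluding a 20% tension increase means excluding a force increase of about 10%. Gather enough pairs for that precision, and confirm that you can detect the drop caused by Arp2/3 inhibition in parental cells.

If force is unchanged, use the second week to confine the mutants in isotonic medium. Rescue there would favor shape or curvature over osmotic side effects.

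Other groups have had mixed results with swelling, so let your own force measurements decide the figure's claim.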